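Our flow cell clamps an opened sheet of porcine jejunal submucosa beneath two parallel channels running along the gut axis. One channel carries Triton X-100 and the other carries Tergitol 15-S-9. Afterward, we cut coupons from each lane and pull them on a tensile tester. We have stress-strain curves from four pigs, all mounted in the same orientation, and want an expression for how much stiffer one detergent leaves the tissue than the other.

The channels run along the gut, so one may cover the smooth region while its neighbor covers the wrinkled region.

For one loading direction, write stiffness as E = N + C, where N is the region's native stiffness and C is the change a detergent causes there. With Triton over smooth tissue:

Lane gap = [N(smooth) − N(wrinkled)] + [C(Triton, smooth) − C(Tergitol, wrinkled)]

Untreated controls can remove the first bracket, but the second still mixes detergent with region. That matters because Triton may stiffen smooth tissue severalfold longitudinally while hardly affecting wrinkled tissue. Only holding region constant isolates the detergent difference, so the existing curves cannot supply it.

Photograph new sheets after removing the serosa, cut along the texture boundary and measure thickness. Randomize pieces of each region to both detergents. For every pig, calculate E(Triton) − E(Tergitol) separately by region and by longitudinal or circumferential loading. Report means and confidence intervals across pigs, pooling regions only where differences agree. The mechanical evidence is sparse, so also compare regions under the same detergent in your rig.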